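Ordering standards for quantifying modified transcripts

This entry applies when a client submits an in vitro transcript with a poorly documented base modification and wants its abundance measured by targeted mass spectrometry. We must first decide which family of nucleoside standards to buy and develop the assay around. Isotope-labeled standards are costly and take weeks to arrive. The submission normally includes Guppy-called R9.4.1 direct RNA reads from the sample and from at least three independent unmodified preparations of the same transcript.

Most people would first order standards for whichever base gains the most mismatches overall. That risks building a uridine assay for a modified cytidine, because error-prone U can gain most in either case, even after pooled background subtraction.

1. Calculate mismatches / (matches + mismatches) per position, since pooling hides the strongest local changes.
2. Set depth and noise limits from control variation, so that chance does not drive the purchase.
3. Subtract each position's control mean, because every site has its own background. Never skip this step.
4. Rank the differences and count bases in the extreme 5% at each end. Choose the base enriched at the high end over both the low end and the transcript, which accounts for composition.
5. Vary the cutoff and compare controls with each other. Real enrichment survives the former and is absent in the latter.
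6. Check indels, dwell times and a known modified transcript, because the procedure is only lightly validated.
7. Order several candidates from that family, since ranking cannot establish the exact modification. If 2′-O-methylation is possible, screen all four families, because ranking is unreliable there.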